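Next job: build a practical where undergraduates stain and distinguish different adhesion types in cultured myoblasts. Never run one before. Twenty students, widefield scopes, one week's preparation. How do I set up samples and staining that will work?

Give the students coverslips you've already fixed and tested. Seed myoblasts sparsely now in 10% serum, on fibronectin (10 µg/ml, overnight culture) for focal adhesions, and on fibrillar collagen I for two to three days for αVβ5 networks. This suits C2C12, which can take ten days on vitronectin, but check a coverslip on day two. Spread cold, neutralised collagen very thinly, set for 30 minutes at 37 °C and keep wet. Prepare about 30 coverslips for ten pairs. Fix in 4% formaldehyde for ten minutes and refrigerate in PBS.

In class, permeabilise with 0.1% Triton for five minutes, block in 3% BSA, then give an hour in vinculin and αV primaries from different hosts (mouse β5 antibodies are often unreliable), and 30 minutes in secondaries with phalloidin. At 60x oil, focal adhesions are vinculin streaks at stress fibre ends, while networks are αV webs lacking vinculin.

Rehearse by day five, checking that your αV antibody recognises your cells' species and, if possible, confirming networks with stonin1. If it fails, stain tensin1 for fibrillar adhesions instead. Keep your best slides as spares.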